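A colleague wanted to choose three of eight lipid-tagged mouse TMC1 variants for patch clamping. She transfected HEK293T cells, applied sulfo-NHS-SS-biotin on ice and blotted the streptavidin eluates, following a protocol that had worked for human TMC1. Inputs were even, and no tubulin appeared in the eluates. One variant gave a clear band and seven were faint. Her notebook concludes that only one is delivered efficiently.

The conclusion does not follow, because each band reflects both the amount at the surface and how readily it reacts. Lipid-tagged mouse TMC1 labels weakly even when it reaches the surface, probably because its extracellular lysines are inaccessible. That explanation rests on modeling and is untested, but the bright variant could simply have a more available lysine. Neither her controls nor success with the human protein excludes this.

The essential check is whether the exact construct can be labeled. Inspect its predicted structure, discounting lysines that are buried, near the membrane or salt-bridged. Biotinylation is suitable only if exposed lysines remain, the variants leave them undisturbed, and a known surface version labels well above an ER-retained one. For mouse TMC1, she should switch to imaging:

1. Fuse mCherry to each variant's C terminus and coexpress EGFP-CAAX. Include surface-targeted and ER-retained parents.
2. Select cells blind and take confocal sections with a clear edge, holding acquisition settings and threshold rules constant.
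3. For each cell, sum EGFP intensity in pixels where both channels exceed threshold, then divide by all above-threshold EGFP intensity. Expect this thresholded Manders coefficient to be around one half for lipid-tagged TMC protein and near zero without the tag.
4. Compare means across independent transfections, setting sample size from the controls' spread. Call differences within replicate variation ties.
5. Isolate plasma membranes from the leaders and blot them, normalizing to Na/K-ATPase. Include the retained parent and probe for an ER marker, since contaminating organelles contribute signal.

A variant supported by both imaging and fractionation stays on the recording list however faint its original band. Overlap cannot prove insertion, and its use for fine ranking is unvalidated. She must also measure current separately, since TMIE can raise it severalfold with little change in surface abundance.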